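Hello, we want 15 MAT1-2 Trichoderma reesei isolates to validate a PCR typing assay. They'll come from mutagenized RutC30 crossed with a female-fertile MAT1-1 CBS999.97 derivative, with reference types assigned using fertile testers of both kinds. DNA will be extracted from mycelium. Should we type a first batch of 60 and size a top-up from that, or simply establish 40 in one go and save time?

You might fear circular validation, but the testers give you a reference independent of the PCR.

The weak point is that 40 assumes equal shares among the survivors of a cross with a heavily mutagenized parent. Such parents can leave some offspring unable to grow, thinning out whichever alleles those offspring carry. With RutC30 and this partner, MAT1-2 is depleted, perhaps through spore death caused by rearrangements. Forty isolates would give about 11, leaving your panel short.

Take the first route, because random viable progeny here aren't 1:1, and your numbers should follow the frequency in the actual cross. Expect about 0.27, so that roughly 78 isolates in total give 95% assurance of 15. Freeze spare ascospores, and pick every germling on the plates you use for the first 60. Don't preselect good secretors, since their enrichment for MAT1-2 would inflate the estimate. Then divide any shortfall by your observed fraction, add a margin, and allow for establishment losses.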